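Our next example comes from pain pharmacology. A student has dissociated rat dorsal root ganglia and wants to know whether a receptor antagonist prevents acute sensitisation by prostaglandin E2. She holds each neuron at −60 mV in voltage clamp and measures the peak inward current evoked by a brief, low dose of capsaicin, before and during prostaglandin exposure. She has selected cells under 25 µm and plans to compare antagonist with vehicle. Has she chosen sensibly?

She has. You would steer her towards larger neurons if she were measuring how much virtual sodium conductance permits repetitive spiking. Small cells already need very little, so inflammation can hardly lower that number. But she is measuring a capsaicin current at a fixed voltage. Closeness to repetitive firing places no limit on it, and a submaximal response has room to grow. Capsaicin receptors are also concentrated in smaller neurons. She should keep her cells, calculate each one's change in current, and compare antagonist with vehicle using identical application timing.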